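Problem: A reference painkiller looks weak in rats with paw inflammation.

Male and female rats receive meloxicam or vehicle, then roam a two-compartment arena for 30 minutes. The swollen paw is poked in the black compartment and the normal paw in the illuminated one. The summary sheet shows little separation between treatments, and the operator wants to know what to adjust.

The usual response is to raise the dose, but no dose can reduce avoidance that never developed. Limited mouse evidence suggests that females can fail to avoid under conditions that work in males, without session totals revealing it.

Check your rats by splitting the vehicle group by sex. Plot light occupancy in five-minute bins, and estimate the last-minus-first change with a confidence interval. If either sex shows no rise, record its drug result as inconclusive and pilot stronger or more frequent stimulation. Combine sexes only when both rise and behave alike.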